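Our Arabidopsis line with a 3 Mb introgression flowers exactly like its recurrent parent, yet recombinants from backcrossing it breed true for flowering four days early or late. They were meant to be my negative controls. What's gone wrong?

Probably nothing. Your introgression most likely carries two linked flowering loci with opposite effects, which cancel until recombination separates them.

Genotype the recombinants every 200 to 300 kb. Early and late lines should retain opposite ends of the donor segment, and their breakpoints will bracket the loci. If flowering doesn't track the breakpoints, check genome-wide for stray donor segments or an outcross, and backcross again or return to verified seed.

Regrow them with both parents in randomised trays, about 20 plants each, counting rosette leaves as well as days to exclude position and germination effects. To confirm, cross an early line with a late one: restoring both donor regions should restore parental timing.

For negative controls, use siblings homozygous for the recurrent parent across the whole interval.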